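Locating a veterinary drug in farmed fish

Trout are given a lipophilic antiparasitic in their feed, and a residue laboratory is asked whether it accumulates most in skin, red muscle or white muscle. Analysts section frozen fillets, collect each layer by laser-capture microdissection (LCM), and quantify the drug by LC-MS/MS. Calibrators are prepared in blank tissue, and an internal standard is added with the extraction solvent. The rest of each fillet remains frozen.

The natural first move is to rank the three measured concentrations. However, LCM can miss a different share of the drug in each layer, enough to reverse the order. Spiked standards cannot expose this, because they bypass sectioning and dissection and need not be released from tissue as the dosed drug must.

Anchor each layer to a conventional homogenate before ranking.

1. Hand-dissect all three layers from the same fish, trim away adjoining tissue, then homogenize and assay them.
2. Test stability in each matrix, and keep handling at room temperature brief.
3. For each fish and layer, divide the LCM concentration by the homogenate concentration. The geometric mean across fish is that layer's relative recovery, f. Calculate its confidence interval.
4. Divide each LCM result by the appropriate f, propagate the uncertainty, and mark the value as scaled.

Evidence for unequal recovery is narrow, so factors must be measured for this drug in trout. If the two preparations agree, no correction is needed. If all layers lose the same fraction, their ranking stands, although the raw residues are too low.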